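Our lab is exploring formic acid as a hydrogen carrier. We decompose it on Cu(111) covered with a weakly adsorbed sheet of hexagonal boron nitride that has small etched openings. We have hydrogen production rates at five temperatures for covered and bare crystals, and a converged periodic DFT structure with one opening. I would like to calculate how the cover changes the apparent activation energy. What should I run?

Most people would first freeze the boron nitride and calculate barriers underneath it. That stops the sheet from rising over formate, probably overstating repulsion, and commits you to a lateral position you have not measured. Alignment can be worth around 0.7 eV for a single step, although the evidence across materials is thin, so check its size on copper as follows.

Starting from your converged structure, prepare one pathway with every sheet coordinate free. Prepare another with the sheet atoms locked at their starting x and y but free in height. Let the adsorbates and upper copper relax throughout. Obtain nudged elastic band barriers for each pathway, including formic acid passing in through the opening and products passing out, and repeat the surface steps on bare copper.

Turn the free energy barriers into rate constants and solve each pathway's kinetics without mixing energies. Extract apparent activation energies from the slope of ln(rate) against 1/T and compare them with experiment. Claim the effects of the cover that appear in both versions, and quote the rest as intervals.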